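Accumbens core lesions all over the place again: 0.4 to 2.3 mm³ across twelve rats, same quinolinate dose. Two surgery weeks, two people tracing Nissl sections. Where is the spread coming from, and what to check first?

Check the tracing first, because it's the cheapest thing to rule out, although my bet for a nearly sixfold range is uneven delivery with measurement differences on top. Plot all twelve volumes by surgery week, tracer and survival time, keeping hemispheres separate. Then have both people blindly trace the same six brains, including the extremes.

If they disagree on the same slides, it's the border definition. Gliosis keeps a lesion looking cellular on Nissl, so one person may trace only the dense scar and the other all the neuron loss. Agree on neuron loss at high power, and check that both use the same scale calibration and section spacing. At low power both may trace too small. That varies between labs and structures, so compare with NeuN on spare sections from a few brains, and switch to it if the borders differ.

If they agree, and sizes vary within a week or between sides of one rat, suspect delivery. Blockages, leaks and reflux give small lesions, and a track that clips the lateral ventricle can lose much of the dose. Look at the tracks in the smallest cases for ventricle entry or damage running up the shaft. Next time, confirm a droplet before and after each injection, infuse at about 0.1 µl per minute, and wait five minutes before withdrawing.

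If the sizes split by week, suspect the solution or the anaesthetic. Quinolinate needs NaOH to dissolve fully, so make one batch, adjust it to pH 7.4 and freeze single use aliquots. Keep anaesthesia consistent too, particularly since ketamine blocks NMDA receptors and can reduce the lesion.

If longer survival goes with smaller lesions, it's probably collapse, perhaps with fading gliosis. The scar contracts and the ventricle enlarges, so a good lesion can trace small. Measure surviving core against shams instead, and perfuse at a fixed interval in future.

Should none of that explain it, run three or four pilot rats with one surgeon and one batch, and perfuse at a week. A T2 scan at a fixed interval of one to three days, if available, would also show whether some infusions fail from the start, though oedema overstates lesion size.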